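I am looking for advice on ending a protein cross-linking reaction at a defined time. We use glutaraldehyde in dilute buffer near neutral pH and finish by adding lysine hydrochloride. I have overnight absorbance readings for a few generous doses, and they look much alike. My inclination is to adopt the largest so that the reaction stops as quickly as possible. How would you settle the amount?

Settle it with time courses, because overnight readings show only how far the reaction eventually goes. The hydrochloride adds salt along with amine, and that salt can make your largest dose slower than a moderate one.

Run clear, replicate solutions at 20, 50, 100, 150 and 200 mM lysine, holding glutaraldehyde, buffer, pH and temperature at your working values. Also run 50 mM with 150 mM NaCl. If this lags like the 200 mM reaction, salt is implicated.

Follow baseline-corrected absorbance at 437 nm at five-minute intervals for half an hour, and again at one and 24 hours. Divide all readings by the final absorbance common to the high doses. Adopt whichever dose gives the largest fraction within the time your protein tolerates.

For about 15 mM glutaraldehyde, 50 mM for 30 minutes is a reasonable first guess, though it has limited support and leaves conversion incomplete. Wash afterward and verify that the material stops changing. Because color is indirect, measure residual aldehyde independently if the stopping time is critical.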